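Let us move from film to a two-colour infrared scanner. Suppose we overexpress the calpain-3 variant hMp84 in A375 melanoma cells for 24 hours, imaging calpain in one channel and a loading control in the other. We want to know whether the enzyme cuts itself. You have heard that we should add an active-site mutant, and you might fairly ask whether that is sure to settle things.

It does settle whether a fragment needs the construct's own active site, because the C42S substitution abolishes activity. It does not name the cutter. In these cells, mutant and wild-type hMp84 give similar fragments, so even a beautifully measured small band proves no autolysis. A band unique to the wild type would depend on activity, either directly or through cell death. Transfect vector, wild type and sequenced C42S hMp84 in parallel, keep attached and floating cells, and scan them on one membrane. Then strike every shared band from your evidence for self-cleavage.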